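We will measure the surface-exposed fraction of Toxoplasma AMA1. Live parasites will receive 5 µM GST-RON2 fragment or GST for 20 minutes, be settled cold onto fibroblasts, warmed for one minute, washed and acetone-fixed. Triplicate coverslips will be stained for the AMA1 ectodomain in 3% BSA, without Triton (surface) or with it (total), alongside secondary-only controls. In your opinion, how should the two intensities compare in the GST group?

Let's follow a parasite through the protocol. It starts with most of its AMA1 stored in apical micronemes and a smaller amount on its surface. Twenty minutes with GST should do little to that. Cold settling slows secretion, and warming lets it release some AMA1 and begin invading. We might worry that secretion and shedding change the pools, but they would have to nearly empty the micronemes to make surface and total truly equal. That is unlikely in one minute, so the parasite reaches fixation with a substantial internal store.

Then it meets acetone, which precipitates its proteins and extracts its membrane lipids. The plasma membrane and microneme membranes stop being barriers, as do the host membranes around any parasite that has entered. When antibody arrives in BSA, it can reach the stored ectodomain whether or not we add Triton. Even modest leakage would matter when the internal pool is the larger one, and here we expect extensive permeabilisation. Our secondary-only controls will look clean, because the unwanted signal is specific binding to real AMA1.

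Would formaldehyde have the same problem? It can cause some leakiness, but usually far less, so it is a reasonable replacement provided we check that the membranes stay sealed.

We should therefore expect the two intensities in the GST group to be about equal, both showing strong apical staining. The ratio will be near one and will not measure the surface fraction. To get that fraction, we can stain live, chilled parasites before fixation, or fix with methanol-free formaldehyde and permeabilise only the total samples. An antibody to an internal parasite protein should stay negative without Triton. We should then see surface signal well below total, and should score extracellular parasites separately, since an intact host membrane hides those that have invaded.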